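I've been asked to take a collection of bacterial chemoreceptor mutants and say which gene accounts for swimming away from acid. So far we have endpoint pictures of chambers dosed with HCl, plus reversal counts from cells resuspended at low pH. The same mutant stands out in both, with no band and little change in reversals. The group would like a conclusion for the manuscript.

What did these cells actually experience? The reversal assay had no spatial gradient, and the dose may have acidified the band chambers throughout. Their agreement could simply reflect behavior in acidic medium. This mutant might flee a local source as well as its parent. My instinct was to add complementation, salt and buffer controls, but none would expose that.

First I'll calculate stock concentration × added volume / total volume and titrate fresh and spent medium to that dose.

The deciding experiment needs steady background pH. I'll use a microinjection needle delivering 25–100 mM HCl at roughly 0.4 picoliters per minute into 270 µl. I'll record five seconds before insertion and 30 afterward, at least three times per strain, plotting swimmers as a percentage of baseline. Wild type should clear in about ten seconds, and a motile, nonchemotactic control should stay put. I must include combined deletions, since redundant sensors look dispensable individually.

This concern rests on one species, so our bands could be right. Until I've filmed, I'll claim only a requirement for banding after bulk acid addition.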